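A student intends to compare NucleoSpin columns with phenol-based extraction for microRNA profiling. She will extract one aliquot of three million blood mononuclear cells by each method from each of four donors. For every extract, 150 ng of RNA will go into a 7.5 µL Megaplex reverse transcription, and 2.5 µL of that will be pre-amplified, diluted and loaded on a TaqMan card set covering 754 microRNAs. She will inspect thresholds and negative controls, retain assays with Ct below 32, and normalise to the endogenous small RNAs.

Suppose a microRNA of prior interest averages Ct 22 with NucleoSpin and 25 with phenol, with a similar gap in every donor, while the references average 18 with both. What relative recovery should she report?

The Ct reflects how much amplifiable cDNA arises from a fixed mass of extracted RNA. Here the target lies four cycles above the references with NucleoSpin and seven above them with phenol. The difference is three cycles, or eightfold if each cycle approximately doubles the product.

Variation in reverse transcription and pre-amplification could separate two identical samples, especially when few template molecules are present. However, Cts of 22 and 25 lie well inside the cutoff, where scatter should be roughly a cycle or less. If recovery were truly equal, the gaps would scatter around zero, and a general difference between runs would also move the references. A similar three-cycle gap in all four donors, with unchanged references, fits neither pattern.

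Something other than the target's abundance could also alter the signal. Residual phenol can inflate the measured RNA concentration or inhibit the enzymes, but an eightfold effect of that kind should delay the references too. Background amplification from the primer pool would appear in the negative controls, and stem-loop priming with a TaqMan probe strongly favours mature microRNA over precursors and genomic DNA. A real difference in extracted template is much likelier, particularly as precipitation and silica binding can favour different small RNAs.

She should report approximately eightfold higher recovery of this microRNA with NucleoSpin, normalised to the endogenous small RNAs at equal RNA input (ΔΔCt = −3). Equivalently, phenol gives about 12.5% of the NucleoSpin level. The uncertainty should come from the four paired donor differences. The figure describes this microRNA's relative representation in the extracts, and does not measure absolute yield per cell or recovery of microRNAs in general.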